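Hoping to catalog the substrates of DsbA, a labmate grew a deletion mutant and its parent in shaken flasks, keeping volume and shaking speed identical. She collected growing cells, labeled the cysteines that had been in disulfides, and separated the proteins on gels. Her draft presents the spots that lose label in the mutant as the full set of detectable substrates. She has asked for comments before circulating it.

The spots she found are reasonable candidates, but the catalog is probably incomplete. Her gels show how much of each protein has become oxidized, however slowly it got there. In shaken flasks, some substrates oxidize without DsbA quickly enough to keep ahead of growth, so they lose little label. Identical shaking leaves this background reaction running.

I would repeat the experiment with four cultures. Keep both strains in flasks, and also inoculate both thinly into screw-cap tubes filled to the brim and sealed. Leave these closed until harvest, while the cells are still growing, and quench in ice-cold trichloroacetic acid immediately on opening.

After labeling, normalize label and stain to abundant cytoplasmic proteins, because total label itself drops in the mutant. For each oxygen condition, divide the parent's label-to-protein ratio by the mutant's, and shortlist reproducible values of 1.5 or more.

The benefit has not been widely replicated, so check that OmpA loses much more label in the sealed mutant than in the shaken one. State the growth condition beside every candidate.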